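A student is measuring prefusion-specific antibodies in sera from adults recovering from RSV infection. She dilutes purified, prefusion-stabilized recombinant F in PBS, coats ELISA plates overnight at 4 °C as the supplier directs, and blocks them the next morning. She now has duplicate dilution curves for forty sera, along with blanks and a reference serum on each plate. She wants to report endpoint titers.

**1. When does overnight refrigeration endanger an RSV ELISA?**

The risk arises when the antigen consists of unfixed virions from a clinical isolate. Many isolates are less stable at 4 °C than at 20 °C, and a sensitive one can lose much of its prefusion signal in a day while total F stays unchanged. Such virions are best coated briefly at about 20 °C unless they are known to tolerate cold.

**2. Does that concern apply to her plates?**

It does not, because her antigen is stabilized recombinant F. The cold sensitivity in question belongs to virus particles, and her wells contain none. A purified protein has its own handling requirements, and she followed them. She has no reason here to recoat at 20 °C or to run a temperature pilot.

**3. How should she obtain her titers?**

She should proceed as usual. After confirming that blanks, duplicates and the reference serum meet her acceptance limits, she subtracts background. She then reports the reciprocal of the highest dilution that exceeds her predefined cutoff.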